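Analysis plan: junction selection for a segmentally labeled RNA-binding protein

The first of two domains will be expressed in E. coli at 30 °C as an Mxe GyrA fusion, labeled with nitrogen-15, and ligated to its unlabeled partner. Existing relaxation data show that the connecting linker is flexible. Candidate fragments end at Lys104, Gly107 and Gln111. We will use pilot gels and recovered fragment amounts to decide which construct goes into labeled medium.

Recovered thioester comes only from fusion that survives until harvest. Lys and Gln, although favored by cleavage tables, can lose nearly half to intracellular hydrolysis, whereas Gly tends to lose under a tenth. Gly107 will therefore be our default, cleaved with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature. Because findings differ among laboratories, we will verify it unlabeled. On thiol-free gels, we will divide band intensities by molecular mass and calculate loss as intein/(intein + fusion). Ligated product per liter will decide the final choice.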